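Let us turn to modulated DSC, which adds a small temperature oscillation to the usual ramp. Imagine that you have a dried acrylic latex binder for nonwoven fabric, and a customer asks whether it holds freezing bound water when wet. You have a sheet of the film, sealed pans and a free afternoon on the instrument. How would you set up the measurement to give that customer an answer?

Put the film in excess water for about a week before you go near the instrument. It is tempting to add a drop in the pan and trust the modulation, but no signal processing can detect bound water that the film has yet to take up.

We know this problem from conventional DSC of surfactant-stabilized butyl acrylate/methyl methacrylate films whose glass transitions lie near 30 °C. Their uptake takes days. Scan them freshly wetted and you get less total bound water and no freezing bound water peak, all the way to −60 °C. Soak them for a week and the peak is there, near −45 °C on cooling.

Your binder could differ, so run a pair. Weigh one piece before its soak and again at loading. Give a matched dry piece about the same amount of water just before scanning. Cool both to −60 °C under identical settings. A weaker or missing cold peak in the second tells you that preparation matters. Then send your customer the soaked result, with the soak time attached.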